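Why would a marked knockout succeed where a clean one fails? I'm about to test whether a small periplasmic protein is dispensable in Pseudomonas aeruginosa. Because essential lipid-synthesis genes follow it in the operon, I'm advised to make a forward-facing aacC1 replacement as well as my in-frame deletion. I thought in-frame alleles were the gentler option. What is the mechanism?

The mechanism is unsettled. What happens is that lbcA, which precedes essential genes in strain PAK, can be replaced by aacC1 facing forward, while exchange yields neither the reversed replacement nor the in-frame deletion. The basis is working experience with that one gene, without recorded success rates.

One explanation is that the coding region contains a promoter for the downstream genes. Preserving the reading frame wouldn't preserve that promoter, whereas the cassette's own could substitute. Another is that the clean mutant is viable but scarce enough to overlook without selection, and the reversed cassette fails through ordinary polarity. Both favor the forward cassette, and under neither does a failed deletion mean the gene is essential.

So make both constructs, resolve the integrants in parallel without gentamicin, and run PCR on about 50 segregants from each. Take the clean mutant if you get it, checking expression of the lipid genes. If you don't, go first for the replacement, leave aacC1 in place, and complement with just your periplasmic protein's gene.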